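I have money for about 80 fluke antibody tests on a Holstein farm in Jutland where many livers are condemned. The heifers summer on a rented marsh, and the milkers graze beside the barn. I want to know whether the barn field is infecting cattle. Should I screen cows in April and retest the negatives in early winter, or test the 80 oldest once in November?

Old cows can be seropositive without evident transmission where they now graze, probably because flukes acquired as heifers survive for years untreated. November positives could therefore date from the marsh, and neither antibody levels nor faecal tests would settle that.

Take the first option. Reconstruct grazing and treatment histories, select untreated negatives before turnout, including some bound for any dry-cow pasture, and retest about four weeks after housing. If all stay negative, risk was low that season. If some turn positive, and dry-period grazing, fresh forage and other exposures are excluded, target the barn field.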